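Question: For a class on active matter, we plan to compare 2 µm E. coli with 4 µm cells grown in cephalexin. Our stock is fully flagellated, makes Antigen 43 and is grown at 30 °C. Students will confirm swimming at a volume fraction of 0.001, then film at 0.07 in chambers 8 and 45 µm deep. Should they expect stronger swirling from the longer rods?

Best answer: Notice the seventyfold jump in concentration between your check and your measurement. Two preparations can look equivalent when collisions are rare, yet differ in an unintended way that dominates when collisions are constant.

Your long cells may also be much stickier. Cephalexin elongation can strongly promote autoaggregation by the adhesin Antigen 43, though why is unknown. Clumps might inflate velocity correlations, and students expecting long rods to swirl more would happily accept that. The actual bias is uncertain.

With adhesion excluded, expect the longer cells to show weaker collective motion at 45 µm and about the same at 8 µm, at matched volume fraction. That is counterintuitive, and the evidence comes from a single strain.

Before the class, run a settling or microscopy comparison of both preparations at 0.07, lasting as long as the practical. If you find Antigen 43 clumping, supply a Δflu strain, deleted for the adhesin, for both lengths. Validate it beforehand: untreated, it should swirl and chemotax like its parent, and elongated, it should swim normally and remain dispersed.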